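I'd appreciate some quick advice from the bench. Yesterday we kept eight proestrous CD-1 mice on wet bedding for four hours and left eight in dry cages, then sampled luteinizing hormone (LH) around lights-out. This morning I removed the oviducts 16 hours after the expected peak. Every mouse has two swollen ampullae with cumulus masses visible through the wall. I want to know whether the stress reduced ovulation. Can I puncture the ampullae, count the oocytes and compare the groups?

Yes, go ahead. Ampullary counts can mislead when a stressed mouse has an unswollen or empty ampulla, because she may have ovulated early and moved her oocytes further down. That calls for opening the whole oviduct before scoring a zero. All your mice have cumulus masses in swollen ampullae on both sides, so they ovulated at approximately the normal time and the usual count will serve.

Place each oviduct in buffered saline under the dissecting microscope, nick the swelling and ease out its contents. If the cumulus makes counting difficult, disperse it with hyaluronidase. Have someone conceal the group labels if possible, and note any damage.

Add the left and right counts to give one total per mouse. Report that all animals ovulated, plot the individual totals, and give the difference between groups with its confidence interval.

Assess LH separately against your proestrous morning mean plus three standard deviations. If a mouse misses that threshold, record that no surge was detected during sampling and keep her oocyte count in the analysis.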